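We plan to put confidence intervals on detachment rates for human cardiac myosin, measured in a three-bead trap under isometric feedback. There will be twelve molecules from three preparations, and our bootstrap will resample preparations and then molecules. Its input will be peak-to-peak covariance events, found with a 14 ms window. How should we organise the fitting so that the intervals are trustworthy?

Pseudoreplication would normally be my first concern, but your nested resampling addresses it.

What every resample inherits, though, is a set of boundaries drawn from a single indirect readout. If that readout interrupts events that are really continuous, all replicates share the error, and resampling cannot reveal it.

Covariance can do just this under feedback, rising to the unbound level for a few milliseconds while myosin holds on. You could end up with tight intervals around rates that are too fast.

Put a merging stage ahead of all filtering and measurement. It should close a gap only if the gap is shorter than two windows, 28 ms for you, and motor-bead force fails to regain baseline. Then exclude events below 28 ms, allow for that cutoff in the fit, and bootstrap. Since the gap limit is a working rule, repeat the fits with other limits and without merging, and report those alongside your intervals.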